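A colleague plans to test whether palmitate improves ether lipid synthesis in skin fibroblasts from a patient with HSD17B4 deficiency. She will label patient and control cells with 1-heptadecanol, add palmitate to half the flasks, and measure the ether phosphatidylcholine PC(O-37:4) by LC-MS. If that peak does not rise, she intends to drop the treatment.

That rule could discard a real response. In HSD17B4 knockout HeLa cells, palmitate restores labeled ether phosphatidylethanolamine (PE) almost fully while labeled ether PC stays put. In wild-type HeLa, it lowers PC markedly and PE only slightly. The pattern isn't established in fibroblasts, so she needs to see both classes.

She should measure PE(O-39:7) too, normalize each marker to its class's internal standard and protein, subtract vehicle controls lacking heptadecanol, and report them separately. PC alone cannot show failure or pathway inhibition. If only PE recovers, she should report a rescue of ether PE.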